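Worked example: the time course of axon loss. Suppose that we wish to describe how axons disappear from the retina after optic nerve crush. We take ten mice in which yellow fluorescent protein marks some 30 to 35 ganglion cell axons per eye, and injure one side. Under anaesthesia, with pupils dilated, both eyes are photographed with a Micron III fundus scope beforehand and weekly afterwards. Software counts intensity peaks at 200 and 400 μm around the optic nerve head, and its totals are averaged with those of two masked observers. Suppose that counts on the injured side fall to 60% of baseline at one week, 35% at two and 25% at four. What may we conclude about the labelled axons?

The counts record visible fluorescent axons, so the first question is whether imaging resolves them reliably. A circle of radius 200 μm has a circumference of about 1,260 μm, giving 30 to 35 axons an average spacing of roughly 40 μm, and twice that at 400 μm. This comfortably exceeds the likely resolution of several micrometres. Some axons will share a bundle and be counted together, but merging is greatest at baseline and would tend to understate the loss slightly. Averaging software and observer counts would not remove this shared bias, although it should be small with such sparse labelling.

Faint axons might also drop out because the optics deteriorate or injured cells make less fluorescent protein. To explain the result, however, about 24 of 32 axons would have to become invisible while remaining intact. Clouding that severe would be obvious in the photographs, and the fellow eye provides a check on repeated imaging and anaesthesia. The protein is fairly stable and fills the axon, so reduced expression may shift the apparent timing somewhat, but it is unlikely to account for a sustained loss that fits the known degeneration after crush.

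Provided the fellow eyes remain near baseline, the reasonable conclusion is that the labelled axons degenerate progressively within the retina, rapidly at first and then more slowly. About 40% disappear in the first week, 65% by the second and 75% by the fourth, leaving roughly eight per eye. Half are gone at around ten days. About 40% of those remaining are lost in each of the first two weeks, compared with about 15% per week thereafter. These figures describe the intraretinal segments of the labelled population, and do not show that the survivors still conduct or connect to the brain.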